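Dear student,

A platelet researcher would assume that adding calcium to citrated blood strengthens clumping. With the activating peptide TRAP, it does after half an hour's rest. Minutes after collection, though, plain saline appears to do better, and nobody knows why.

A modeller might likewise trust one charge-scaling factor for two ions. Yet the value that describes magnesium's binding to acidic groups can understate calcium's, probably because bound calcium keeps more charge. Both verdicts depend on a setting chosen for all contestants at once.

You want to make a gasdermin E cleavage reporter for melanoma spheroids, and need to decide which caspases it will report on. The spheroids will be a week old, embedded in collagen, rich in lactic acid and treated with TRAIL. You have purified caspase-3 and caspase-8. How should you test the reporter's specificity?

Your contestants are the caspases, and buffer pH corresponds to the resting time or scaling factor. Inherit pH 7.4 and you could label the reporter specific for caspase-3, then misread it in acidified cells.

Limited evidence shows that caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, for unknown reasons. It shares caspase-3's site, Asp270, and appears to bypass that enzyme when cells acidify. Your reporter may behave similarly, so incubate it at 2 µM with and without 100 nM of each caspase at pH 7.4, 7.0 and 6.5. Then measure intracellular pH in treated spheroids, and judge specificity at that value.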